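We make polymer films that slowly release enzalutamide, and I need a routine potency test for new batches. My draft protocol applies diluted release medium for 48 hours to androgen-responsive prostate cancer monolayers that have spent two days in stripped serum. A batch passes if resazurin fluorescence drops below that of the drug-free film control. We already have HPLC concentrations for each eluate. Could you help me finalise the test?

Change the pass rule, because it could reject films that work. In cells prepared this way, enzalutamide can send fluorescence above control while DNA and ATP barely move or decline modestly. The apparent cause is greater dye turnover per cell, so a film releasing more drug could score worse. Testing eluate with dye alone would miss this.

Start with a pilot containing loaded-film eluates, free enzalutamide at the same HPLC concentrations, empty-film eluate and solvent, all in stripped serum. Read resazurin, DNA and ATP in sister wells, and inspect morphology.

Remove background, then normalise eluates to the empty film and free drug to solvent. For each dilution, divide normalised fluorescence by normalised DNA. A quotient reproducibly greater than one indicates extra reducing activity. Support for this effect with enzalutamide rests on one cell line, so let your pilot establish its size.

Use DNA or counts for any criterion about cell number. If free drug hardly changes those in 48 hours, validate a longer exposure or an androgen receptor activity assay before setting acceptance limits.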